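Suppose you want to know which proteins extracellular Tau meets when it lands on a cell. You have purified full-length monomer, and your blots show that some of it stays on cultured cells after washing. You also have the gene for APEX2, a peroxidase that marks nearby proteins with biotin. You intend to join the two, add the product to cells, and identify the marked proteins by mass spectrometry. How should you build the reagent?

Many of you would attach the enzyme to the floppy N-terminus, far from the repeats that bind heparan sulfate. That choice can eliminate detectable cell binding with every repeat intact. Apparently, the 27 kDa enzyme covers a membrane-binding region near that end, although masking has not been shown directly.

So make the C-terminal fusion your default, and test that decision. Purify both orientations and APEX2 alone. Apply them to a convenient cell line at equal molar doses spanning 200 nM, for 30 minutes at 4 °C without serum. Wash cold, then immunoblot the retained protein beside the inputs. At every dose, subtract the free enzyme signal from the fusion signal.

You want the construct for which that difference climbs with dose. One flat curve suggests tag interference, and you cannot count on a linker or more protein to cure it. Two flat curves send you back to untagged Tau. Only when a fusion binds should you add biotin-phenol and peroxide and look for proteins enriched over the enzyme control.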